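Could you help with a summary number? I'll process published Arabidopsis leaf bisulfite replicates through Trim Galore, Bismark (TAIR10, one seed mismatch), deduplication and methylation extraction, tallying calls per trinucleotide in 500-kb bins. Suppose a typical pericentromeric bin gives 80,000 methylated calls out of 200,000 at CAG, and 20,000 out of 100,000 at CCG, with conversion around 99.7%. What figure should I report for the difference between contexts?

Let's put the denominators up first. At CAG we have 80,000 methylated calls out of 200,000, or 40%, and at CCG we have 20,000 out of 100,000, or 20%. The methylated counts differ fourfold, but a factor of two comes simply from having more CAG observations. We're scoring the first cytosine of each triplet, so both are CHG sites, and Bismark assigns the inner cytosine of CCG separately to CG.

What does a methylated call physically mean? It is a cytosine that survived bisulfite, so failed conversion gives the same signal. At 99.7% conversion, unmethylated DNA would read about 0.3%, and correcting for that takes us to roughly 39.8% and 19.8%. The gap barely moves.

Now suppose the contexts were really methylated equally, and ask whether pericentromeric mapping could pull them this far apart. Ambiguous reads are discarded, collapsed repeats can be overrepresented, and methylated reads can map somewhat differently. But the two contexts are interspersed in the same bin, often on the same reads, so much of that bias is shared. To dilute a true 40% to 20%, half our CCG calls would have to come from wrongly included, wholly unmethylated sequence that spared CAG. An odd bin might be badly distorted, but that is implausible for a typical one after deduplication. Lower methylation at CCG also fits established Arabidopsis biology, where maintaining it depends on MET1 as well as CMT3.

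So we report that CAG is methylated at twice the level of CCG, 40% versus 20%, a difference of 20 percentage points. We describe these as coverage-weighted methylation levels in the mappable part of a typical pericentromeric bin.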